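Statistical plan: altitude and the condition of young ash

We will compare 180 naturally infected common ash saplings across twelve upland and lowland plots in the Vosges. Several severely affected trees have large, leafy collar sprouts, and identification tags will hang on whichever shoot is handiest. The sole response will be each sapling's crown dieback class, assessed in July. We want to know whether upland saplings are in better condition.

Each observation arises from an assessor looking at a whole crown and grading its dieback. Vigorous collar sprouts matter when tagged shoots supply the scores, since on common ash saplings they show less leaf necrosis and much less death by the next season, according to a small comparison lacking matched shoots. Here the tags only identify trees, and a crown class is the same wherever its tag hangs. We will include all 180 saplings in an ordinal regression of crown class on altitude group, with plot as a random effect.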